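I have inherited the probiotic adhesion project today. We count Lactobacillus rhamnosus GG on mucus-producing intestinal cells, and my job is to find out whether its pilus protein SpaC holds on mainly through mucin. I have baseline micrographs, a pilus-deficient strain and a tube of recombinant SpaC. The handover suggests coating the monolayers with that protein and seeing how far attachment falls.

An adherence count includes bacteria held by the blocker as well as those held by the host. SpaC can bind SpaC, so my coating might hide mucin yet recruit bacteria, leaving the total steady. I therefore need an unrelated adhesin, verified to share SpaC's mucin sites, as the main competitor. I'll run it beside buffer, SpaC and a nonbinding relative, matching protein molarities, and score clustering with every count. Steady numbers with new clusters won't exclude mucin. I'm extrapolating from limited staphylococcal evidence, so I'll also see whether immobilised SpaC selectively catches piliated cells.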